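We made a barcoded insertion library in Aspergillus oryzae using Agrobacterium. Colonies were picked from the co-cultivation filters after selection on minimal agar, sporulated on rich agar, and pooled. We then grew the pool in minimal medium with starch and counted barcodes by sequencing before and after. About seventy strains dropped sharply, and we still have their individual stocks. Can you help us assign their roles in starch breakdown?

Libraries selected on minimal agar after co-cultivation can contain mutants unable to grow there alone. Feeding by neighboring hyphae or bacteria is a possible, unconfirmed reason. Because barcode counts track growth, even rare auxotrophs can crowd your dropout list without affecting starch breakdown.

Recover each dropout from a single spore on rich agar and verify that it carries no bacteria. Inoculate equal numbers of washed spores individually onto rich, minimal glucose and minimal starch media, with parental controls. Pursue strains that fail only on starch. For those failing on both minimal media, test nutrient supplements before assigning any role.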